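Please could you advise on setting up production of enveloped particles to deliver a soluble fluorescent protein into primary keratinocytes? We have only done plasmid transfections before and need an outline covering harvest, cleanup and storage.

I'd use VSV-G-coated virus-like particles made in 293T cells, since production is just a plasmid transfection and needs no viral genome. Use an established MLV Gag fusion to your fluorescent protein with a protease-cleavable linker, which loads the cargo and then frees it as soluble protein. Get local biosafety approval first, usually at level 2.

Transfect 10 cm dishes at 70 to 80% confluence with about 10 µg of DNA and 30 µg of PEI each. A reasonable start is 2.5 µg of Gag fusion, 6.5 µg of Gag-Pol and 1 µg of VSV-G. Change the medium next morning and collect at 48 and 72 hours, refrigerating the first harvest. Four dishes will do for a pilot. Make a parallel batch without VSV-G to control for uptake without fusion.

Clarify at 500 g for five minutes, then 2,000 g for ten, and filter through 0.45 µm PES. Pellet through sterile 20% sucrose at about 100,000 g for two hours at 4°C. This removes most free protein, along with the serum and calcium that make keratinocytes differentiate. Drain well, soak in cold calcium-free PBS at one hundredth of the starting volume, and resuspend gently. Without an ultracentrifuge, a PEG-based concentrator works, though it carries over more serum protein.

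Particles keep for a few days at 4°C. For longer storage, freeze single-use aliquots at minus 80°C with 5 to 10% sucrose.

Try 1, 3, 10 and 30 µL per well of a 24-well plate on subconfluent, early-passage keratinocytes, with 293Ts as a positive control. Wash after four hours, then image straight away and the next morning. Diffuse fluorescence suggests cytosolic delivery, whereas dots usually mean bound or trapped particles. A nuclear localisation signal on the cargo makes this much easier to judge. If only the 293Ts work, spin the particles onto the keratinocytes at 800 g for 30 minutes before raising the dose, as excess VSV-G is toxic.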